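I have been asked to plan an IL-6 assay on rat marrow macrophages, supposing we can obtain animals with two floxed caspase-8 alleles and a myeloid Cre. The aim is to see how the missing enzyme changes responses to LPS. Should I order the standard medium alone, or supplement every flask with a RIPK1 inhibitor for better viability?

My worry is that blanket inhibition could erase part of my readout. In mouse macrophages it suppresses some cytokine responses, and mouse flox/flox marrow can give deficient cells in 100 ng/mL M-CSF without rescue. Results differ between labs even in mice, so for rats both the masking and the survival need testing. I will try that M-CSF dose with and without inhibitor, checking yield, deletion by PCR and blot, LDH and IL-6. If untreated cells are plentiful, deleted and mostly alive, I will use them and keep the inhibitor as a side arm.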